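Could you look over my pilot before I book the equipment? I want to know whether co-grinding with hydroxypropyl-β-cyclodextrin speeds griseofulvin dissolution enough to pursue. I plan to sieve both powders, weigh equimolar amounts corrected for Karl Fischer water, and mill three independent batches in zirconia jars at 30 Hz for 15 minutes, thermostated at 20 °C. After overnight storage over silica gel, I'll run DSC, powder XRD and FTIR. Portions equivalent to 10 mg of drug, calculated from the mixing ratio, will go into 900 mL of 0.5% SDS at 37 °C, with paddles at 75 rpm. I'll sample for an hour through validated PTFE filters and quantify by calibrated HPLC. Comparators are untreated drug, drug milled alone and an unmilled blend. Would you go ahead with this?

During milling, griseofulvin crystals are fractured, partly disordered and pressed against both the cyclodextrin and the jar. Thermostating limits heating, but the disordered drug may recrystallize overnight, especially when milled alone. That would matter if the aim were to capture the freshly milled state. Here, dry storage precedes both characterization and dissolution, so the measurements describe comparable material, and an advantage that vanishes overnight would hardly be worth pursuing.

In the vessel, the drug reaches only about 11 micrograms per millilitre, comfortably below its expected solubility in 0.5% SDS. Precipitation during sampling is therefore unlikely, and filter losses are already addressed. SDS improves wetting and competes for the cyclodextrin cavity, which could narrow the differences, but it remains a reasonable medium for comparing rates. The milled drug and unmilled blend show whether either treatment alone explains any gain.

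The less secure step lies between the jar and the balance. Hydrophobic drug and hygroscopic carrier need not cake onto the walls and balls equally, so the recovered powder may differ from the weighed mixture. The cyclodextrin also loses water over silica gel, after the Karl Fischer correction was made. As a rough estimate, water alone might shift drug content by several percent, while selective retention is harder to predict. Each portion is only roughly 50 milligrams, so segregation could also affect the unmilled blend. A drug-poor portion would appear to dissolve slowly and incompletely, and a drug-rich one would exaggerate the benefit. Independent batches could repeat the same bias, and the solid-state methods would not reliably quantify it. The final plateau would reveal the dose only if everything dissolved within the hour.

I would book the equipment with one addition: assay fully dissolved portions of each stored powder by HPLC, and base doses and percentages on measured drug content. I am fairly confident that the design is otherwise sound. The content error may prove small, but it could distort a modest improvement.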